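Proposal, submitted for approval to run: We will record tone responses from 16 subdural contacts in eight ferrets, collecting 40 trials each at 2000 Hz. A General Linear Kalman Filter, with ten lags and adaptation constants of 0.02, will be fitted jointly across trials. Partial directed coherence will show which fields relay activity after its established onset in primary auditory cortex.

Review: The model has thousands of coefficients and revises them rapidly. With that much freedom, an estimator can absorb chance fluctuations as relationships while describing the data beautifully. Here, joint fitting supplies the speed, and the sampling rate demands the many lags. False links could therefore obscure the real relay or promote a bystander.

In rat evoked EEG, joint fitting at this rate and these constants can miss the driver, while averaging single-trial connectivity recovers it with some delay. For ferret subdural recordings that is a suspicion, and goodness of fit cannot settle it. Please make separate fits, starting at constants of 0.02–0.05, the primary analysis, and test both approaches on the early response. Subtract the runner-up's summed outflow from that of primary auditory cortex at its peak, and bootstrap across animals. Trust an approach only if its 95% interval lies above zero.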